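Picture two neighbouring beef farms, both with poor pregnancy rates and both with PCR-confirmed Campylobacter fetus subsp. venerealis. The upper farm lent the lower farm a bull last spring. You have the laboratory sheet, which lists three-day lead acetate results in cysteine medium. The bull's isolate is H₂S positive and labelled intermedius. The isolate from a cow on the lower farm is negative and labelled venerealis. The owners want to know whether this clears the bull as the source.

It is tempting to say that different biovars mean different sources. But that whole argument rests on one white strip, and about a fifth of intermedius isolates leave the strip white at three days.

How likely is it that the cow's isolate is one of them? Assuming no false positives, the chance is pm/(pm + 1 − p), where p is the local share of intermedius and m is the miss rate. Take m as 0.2. If p is 0.2, you get about 5%. If p is 0.85, you get about a half. The miss rate is not firmly established, so estimate both inputs from your own strips and PCR results.

So, before answering, have the cow's culture read at five days, setting it up afresh if necessary. Most slow producers will blacken the strip by then. If it stays white, request L-cysteine transporter PCR. A 310 bp band supports a real biovar difference. A 714 bp band, or a late black strip, means both isolates are intermedius. That would not prove transmission, but the bull would remain a candidate.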